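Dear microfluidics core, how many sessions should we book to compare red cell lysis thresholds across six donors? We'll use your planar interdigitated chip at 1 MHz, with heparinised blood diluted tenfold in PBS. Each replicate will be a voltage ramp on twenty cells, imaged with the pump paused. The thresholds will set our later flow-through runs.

Before counting sessions, consider that your specimens can drift within a nonuniform field. A force that moves specimens to shelter biases every replicate, so repetition won't help. With the pump paused, negative dielectrophoresis gathers red cells at the weak-field electrode centres, where they withstand voltages that lyse them all in flow. You could spend six donors' samples obtaining inflated thresholds, or none.

Book one pilot session, and make each replicate a descending series under continuous flow. Begin at 1–2 mm/s and the highest voltage. After several transit times, check that cells are entering, with none leaving or piling up. Drop about 1 V per run, cooling between runs and rejecting any approaching 50 °C, until survivors reach the outlet. The threshold rises with speed, so time this series in the pilot, then book enough sessions to repeat it at the same three speeds for every donor.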